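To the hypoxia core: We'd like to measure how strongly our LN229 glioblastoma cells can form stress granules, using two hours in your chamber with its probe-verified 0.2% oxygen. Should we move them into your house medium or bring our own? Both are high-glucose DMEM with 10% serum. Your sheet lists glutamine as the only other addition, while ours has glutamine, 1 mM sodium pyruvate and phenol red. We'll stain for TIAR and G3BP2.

Most users worry that the chamber won't get low enough, but the probe reading takes care of that.

The choice matters because two recipes that support growth equally well needn't permit the same reaction to stress. A minor additive can quiet that reaction while the culture looks entirely normal. Between these bottles, the additive to watch is pyruvate. With yours, you risk counting few granules and recording LN229 as a weak responder when the weakness comes from the medium.

Pyruvate can suppress hypoxia-induced granules in glioblastoma cells, and leaving it out can allow most cells to respond within one to two hours. Please use our house medium. Arrive an hour early so that we can rinse and switch all the plates, including the normoxic controls, keeping the serum at 10%. We'll take off half the volume just before a ten-minute flush, flush again at the midpoint, and fix immediately, since granules disperse within 15–30 minutes in air.

The effect is documented in very few lines, and its explanation is uncertain, so bring spare coverslips for the first session. We'll run some in your medium and some in ours with 1 mM pyruvate added, at both oxygen levels, to see how much it matters for LN229.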